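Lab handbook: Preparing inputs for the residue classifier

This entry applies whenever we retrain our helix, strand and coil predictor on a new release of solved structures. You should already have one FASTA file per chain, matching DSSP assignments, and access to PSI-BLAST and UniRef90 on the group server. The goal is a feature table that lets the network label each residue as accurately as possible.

1. Stop at two rounds, because later profiles tend to predict progressively worse, probably through recruiting structurally divergent relatives.
2. Write both profiles using `-out_ascii_pssm` with `-save_each_pssm -save_pssm_after_last_round`, so that each round's hits are represented.
3. Place both 20-column log-odds blocks beside the one-hot encoding. This can gain a point or two over the traditional third-round profile.
4. Omit the sigmoid, since compressing strong scores may lose a little accuracy.
5. Verify the benefit against the traditional input on validation data, because experience elsewhere is mixed.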